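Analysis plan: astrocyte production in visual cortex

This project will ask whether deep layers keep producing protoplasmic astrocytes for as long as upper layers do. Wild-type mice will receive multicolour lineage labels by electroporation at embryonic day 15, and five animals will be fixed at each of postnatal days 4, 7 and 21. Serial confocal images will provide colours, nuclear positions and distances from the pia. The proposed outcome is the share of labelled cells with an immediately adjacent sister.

Adjacent sisters, termed doublets, make up about a fifth of labelled protoplasmic astrocytes at all three ages, even though proliferation wanes. They are found at every depth, whereas newly divided pairs are mainly superficial. The proposed outcome would overstate late production and blur the layer difference.

Our primary outcome will instead be the EdU-positive fraction of labelled astrocytes, per animal and layer, following injection 48 hours before fixation. Ki67 will provide a supporting measure. Sisters must share a colour seen in under 2% of labelled astrocytes and be less than 600 µm apart. Those within about 6 µm will be tabulated as doublets at every age.

Why doublets persist is unsettled. New sisters move apart on average, but less at day 7 than at day 4, so some later pairs probably stall. Lasting stalling is unproven, however, and a fixed share of divisions might leave nuclei that never part, sometimes inside one cell. EdU in both nuclei cannot exclude that. Under either account, we will compare layers by EdU and present doublets purely as arrangement.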